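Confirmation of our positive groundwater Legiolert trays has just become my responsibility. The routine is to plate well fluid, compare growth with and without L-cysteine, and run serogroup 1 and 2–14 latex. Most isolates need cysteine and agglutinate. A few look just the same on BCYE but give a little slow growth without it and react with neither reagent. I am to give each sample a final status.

Those few tempt me to write "false positive," since two tests seem to agree. Yet genuine L. pneumophila can show both traits at once, and rejecting them would make me undercount. Replating will not decide it, because such strains go on growing weakly without cysteine. I will call them presumptive L. pneumophila, keep the trays, and request mip qPCR on well fluid or MALDI-MS on colonies. Whichever isolates either method identifies as L. pneumophila become confirmed, with their unusual reactions noted. Appearance alone will not earn that status.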